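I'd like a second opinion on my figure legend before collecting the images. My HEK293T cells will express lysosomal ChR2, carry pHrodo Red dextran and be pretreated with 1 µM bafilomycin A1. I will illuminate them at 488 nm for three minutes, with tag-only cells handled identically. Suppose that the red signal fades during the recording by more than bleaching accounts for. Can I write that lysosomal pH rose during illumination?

Yes, that is the correct reading. pHrodo Red fluoresces more strongly in acid, so a decline beyond bleaching means that the lumen became less acidic.

The time to question an expected rise with ChR2 is when V-ATPase is working. In that state, illuminating the channel makes HEK293T lysosomes more acidic within a few minutes, and the dye brightens. Your cells will have received 1 µM bafilomycin A1, which blocks the pump and removes that response. After this pretreatment, pH goes up during the light period, in agreement with your proposed legend.

Run the experiment as designed. Normalise each recording to its starting fluorescence, and plot the ChR2 and tag-only traces together, stating that both groups received the inhibitor and the same exposure.

Your wording also claims the right amount. The increase might come from protons passing through ChR2 or from bafilomycin continuing to act, and the pH interpretation holds either way. Keep the construct and the dye, and write, "Lysosomal pH rose during illumination in bafilomycin-pretreated cells."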